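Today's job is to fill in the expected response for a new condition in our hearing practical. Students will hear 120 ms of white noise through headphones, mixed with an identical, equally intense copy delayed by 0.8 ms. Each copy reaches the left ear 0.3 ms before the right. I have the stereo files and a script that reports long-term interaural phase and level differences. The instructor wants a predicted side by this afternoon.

Can I trust long-term spectra for overlapping noises? They become misleading when the copies have opposite interaural time differences. The ears then get different interference patterns, and a large level difference around 500–750 Hz can point toward the lag while listeners follow the lead, plausibly by emphasizing timing during envelope rises.

Here both copies favor the left by 0.3 ms. Their separation is therefore 0.8 ms in each ear, and both ears have the gain 2|cos(πf × 0.0008)|, with f in hertz. The first notch falls at 625 Hz on both sides and creates no level difference. In fact, the entire right waveform is just the left waveform delayed. Rises and falls carry the same interaural delay, so weighting them differently would not change my answer.

I'll run the usual script, skip the notches where phase is unreliable, and confirm that the levels match. Then I'll divide the slope of unwrapped interaural phase against frequency by 2π, which should return 0.3 ms. My entry for the instructor is left.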